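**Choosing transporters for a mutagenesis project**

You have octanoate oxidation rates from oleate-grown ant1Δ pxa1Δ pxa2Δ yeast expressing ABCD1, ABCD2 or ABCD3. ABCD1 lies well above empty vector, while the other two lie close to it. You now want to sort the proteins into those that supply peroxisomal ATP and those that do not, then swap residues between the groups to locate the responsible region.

**First, repeat the comparison with cells grown on ethanol without added fatty acids.** Oleate becomes oleoyl-CoA, a good substrate for ABCD2 and ABCD3 that apparently competes with ATP. Washing does not remove the masking. ABCD1 prefers longer chains, so its success cannot validate the medium for the others. Swaps based on your present grouping could map fatty acid preference instead of ATP transport.

1. Use a promoter active without oleate, such as CTA1. Preculture all strains, including empty vector, for at least 24 hours in selective 0.5% glucose medium.
2. Grow overnight at 28°C in 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6, and required supplements. Exclude Tween 80, which is an oleate ester. These cells retain sufficient β-oxidation capacity.
3. Wash and resuspend at an OD600 of 1 in glucose-free 9 g/L NaCl.
4. Dilute tenfold into saline containing 50 mM MES at pH 6 and 10 µM [1-¹⁴C]octanoate. Incubate in sealed vials for one hour at 28°C.
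5. Stop with perchloric acid and trap CO₂ overnight in NaOH.
6. Calculate (labelled CO₂ + acid-soluble products) / (time × cell number), and compare with vector from the same medium.
7. Run parallel cultures with oleate for ABCD2 and ABCD3, or 100 µM C22:0 for ABCD1. Competition predicts smaller gains over vector.
8. Because octanoate activation also needs CoA, confirm positives with peroxisomal ATeam, suspending cells in MES with 2% glucose. Correct for background, then subtract the nonbinding sensor's 527/475 nm ratio from the active sensor's. Verify comparable cytosolic ATP with a cytosolic sensor.

Design swaps only if a difference survives these checks. Competition has not been shown with purified proteins, changing carbon source also alters metabolism and expression, and existing support for ABCD2 and ABCD3 comes from oxidation alone.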